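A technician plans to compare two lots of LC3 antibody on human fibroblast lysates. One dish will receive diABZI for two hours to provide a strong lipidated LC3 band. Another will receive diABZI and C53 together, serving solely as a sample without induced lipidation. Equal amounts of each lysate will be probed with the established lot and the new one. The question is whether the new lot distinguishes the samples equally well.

The co-treated dish serves only as a negative sample, and that determines what must be known about it.

Within a blot's linear range, band intensity is I = aL + b, where L is the lipidated LC3 loaded, a is detection sensitivity and b is background. Subtracting the negative lane from the positive gives ΔI = aΔL. Both lots see the same lysates, so ΔL cancels, leaving ΔI(new)/ΔI(old) = a(new)/a(old). The reason L is low appears nowhere in this ratio.

That reason would matter for a claim about STING's proton channel. Co-treatment keeps fibroblast STING from the Golgi even with TBK1 phosphorylated, although laboratories report differing outcomes. Anyone making such a claim should check localization in their own cells and hold C53 until Golgi arrival.

Here the only requirement is a clear difference in L, which the established lot will verify. Prepare the dishes as planned, match loading and exposure, and accept the new lot if it gives comparable separation without extra background.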